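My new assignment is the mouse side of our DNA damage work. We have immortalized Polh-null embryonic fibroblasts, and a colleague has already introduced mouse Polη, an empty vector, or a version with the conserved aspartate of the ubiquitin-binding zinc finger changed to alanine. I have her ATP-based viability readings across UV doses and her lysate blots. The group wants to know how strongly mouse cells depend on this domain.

Before fitting anything, I need to know whether this allele fairly represents having no zinc finger. With the human enzyme, point mutations in this domain, the UBZ, can leave little protein on chromatin and cripple rescue, whereas a nuclear-targeted truncation missing the whole domain works considerably better. That evidence comes from transformed human fibroblasts assayed with caffeine, and the cause is unsettled. I must check it in mouse, or I could overstate the dependence.

The essential new reagent is the truncation. I'll align the two proteins, end the mouse one at the position matching human residue 511, and attach a C-terminal nuclear localization signal. It only counts if it folds and retains polymerase activity, so I'll verify both.

Next I'll map the PCNA-binding motifs against the human ones near 443, 483 and 707. A full-length protein mutated just in whatever motifs the cut removes will be the matched control. Since the remaining motifs might hide a need for the UBZ, I also want long and short versions with every motif disabled by alanines at the conserved hydrophobic positions. If the short one does worse, that argues that the UBZ contributes.

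Her lysate blots show only total protein, and foci can be absent even when Polη is on chromatin. I'll therefore extract irradiated and untreated cells from each line with mild detergent, free the chromatin proteins with micrococcal nuclease, and probe the whole-cell, soluble, chromatin and insoluble portions.

Then I'll rerun viability on evenly expressing stable pools. Using doses at 37% survival, I'll score the loss as (wild type − construct)/(wild type − vector).

Similar scores and normal chromatin levels for both designs would reassure me. If the alanine mutant is instead depleted and more defective, I'll quote the truncation's score less its matched control's. Even that is approximate, because the corresponding human tail also binds RAD18 and REV1 and carries regulatory sites.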